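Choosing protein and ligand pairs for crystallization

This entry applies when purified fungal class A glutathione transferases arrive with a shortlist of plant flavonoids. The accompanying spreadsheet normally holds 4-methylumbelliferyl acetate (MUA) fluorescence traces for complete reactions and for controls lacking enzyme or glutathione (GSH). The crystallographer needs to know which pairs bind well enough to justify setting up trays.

Most people first discard proteins whose signal fails to rise with GSH. That loses promising candidates, because these enzymes can cleave MUA unaided, and GSH stimulates some but silences others.

1. Rescore the zero and 5 mM GSH wells separately against matching enzyme-free blanks, since GSH itself cleaves MUA. A clear excess initial slope in either qualifies.
2. Repeat doubtful wells with 2 µM protein and 200 µM MUA in 30 mM Tris-HCl, pH 8.0. Read for an hour (excitation 355 nm, emission 460 nm), because each unaided turnover takes minutes.
3. Check that a mock purification is inactive and that product exceeds enzyme, to exclude host esterase and establish turnover.
4. Titrate flavonoids without GSH, so silenced proteins remain measurable. Vary MUA up to 500 µM, and check quenching with product standards.
5. Compare v = Vmax·S/[Km(1 + I/Ki) + S] with v = Vmax·S/[(1 + I/Ki)(Km + S)], where S is MUA and I is flavonoid. Prioritize low Ki values from the better fit, since they suggest tighter binding. Kinetics alone cannot locate the pocket.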